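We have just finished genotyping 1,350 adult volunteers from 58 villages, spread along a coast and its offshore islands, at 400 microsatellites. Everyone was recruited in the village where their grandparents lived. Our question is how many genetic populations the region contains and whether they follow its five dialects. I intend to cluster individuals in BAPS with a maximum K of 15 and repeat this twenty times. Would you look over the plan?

Twenty matching answers would not settle this. A maximum of 15 also forces a coarse starting partition, so a small island population that differs only slightly could be overlooked twenty times.

Spend your first ten runs clustering villages, with K = 30, and write down the best log marginal likelihood. Leave the volunteers, loci and model untouched. You now have a score that individual clustering could achieve simply by keeping neighbours together, so falling short of it exposes a failed search.

Now do your individual runs and compare. Increase the maximum in jumps, say to 100, 300, 500 and 800, with repeats, until you are level with or above the village score and no longer gaining. You are giving the search a finer start, and the final count can still be small. Experience behind those numbers is slim, so follow the scores. Starting from the village partition, where supported, may get you there sooner.

Compare only the best-scoring partition with the dialects, after checking agreement between routes and screening its small clusters for close kin.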